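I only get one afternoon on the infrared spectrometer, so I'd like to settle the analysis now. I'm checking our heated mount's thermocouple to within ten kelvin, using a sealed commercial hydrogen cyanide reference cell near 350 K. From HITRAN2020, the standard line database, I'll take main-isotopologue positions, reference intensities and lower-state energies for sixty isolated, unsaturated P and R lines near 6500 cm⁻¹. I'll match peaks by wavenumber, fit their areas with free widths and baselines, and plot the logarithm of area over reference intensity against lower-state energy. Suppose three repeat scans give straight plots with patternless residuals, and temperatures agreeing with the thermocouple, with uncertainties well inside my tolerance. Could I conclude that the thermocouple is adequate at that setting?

The slope of our plot comes from Boltzmann populations. It equals 1.439 cm K multiplied by the difference between 1/296 K and 1/T, giving about 0.00075 per wavenumber at 350 K. Sixty P and R lines should span lower-state energies of roughly 1,300 wavenumbers, so a ten kelvin error would tilt the intensity ratios by about fifteen percent from end to end. Path length, gas amount and partition function affect only the intercept, and stimulated emission is negligible here.

A sealed cell need not hold a constant amount of gas, since hydrogen cyanide can desorb from warm walls or slowly polymerize. Collisions restore rotational equilibrium almost instantly, however, so this matters only if density changes between measurements of different lines. Simultaneous acquisition would scale them together. In a sweep, lower-state energy falls along one branch and rises along the other, so drift would split the plot into two arms. Patternless residuals and three agreeing scans would exclude significant drift, including continued warming.

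Commercial cells often contain the carbon-13 isotopologue, whose band lies a few tens of wavenumbers lower. Could we assign its peaks to the wrong lines? A few might coincide, but the spacings differ and change along each branch. Sixty matching positions with intensities forming one straight line would be very hard to obtain from the wrong species.

We could also have smooth errors in the reference intensities, or cooler gas near the windows, either of which might bias the slope without obvious curvature. Yet to hide a bad thermocouple, the bias would have to match its error in both sign and size, even though the two thermometers work independently. A fifteen percent trend is also large for relative intensities within one band, and fitting unsaturated areas with free widths removes the main broadening effects.

Given the results described, we could conclude with good confidence that the thermocouple is adequate to within ten kelvin at that setting. The analysis can go ahead as it stands.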